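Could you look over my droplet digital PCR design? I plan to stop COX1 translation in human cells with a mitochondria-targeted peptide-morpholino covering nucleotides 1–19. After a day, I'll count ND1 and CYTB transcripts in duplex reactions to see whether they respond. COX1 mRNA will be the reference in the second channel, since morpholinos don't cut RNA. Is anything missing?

Your reference may fall. In one human line, this conjugate rapidly depletes COX1 mRNA, which would inflate both ratios. Use nuclear references and count COX1 as a target. Compare your conjugate with peptide alone and an internal-site conjugate (181–199), verifying the block by labeling new proteins.

Whether lost translation or 5′ binding drives depletion is unsettled. Ribosome inhibitors give different results between labs, so test any in your cells; a drug that spares the mRNA doesn't demonstrate a morpholino artifact. If COX1 synthesis and RNA drop selectively, continue and report both.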